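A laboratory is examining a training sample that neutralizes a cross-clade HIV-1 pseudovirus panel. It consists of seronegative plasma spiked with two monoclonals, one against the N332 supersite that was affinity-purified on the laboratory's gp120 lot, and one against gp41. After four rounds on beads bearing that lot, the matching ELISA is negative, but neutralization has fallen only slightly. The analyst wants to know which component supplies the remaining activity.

Begin with what adsorption does. It divides antibodies into those that bind the bead protein and those that do not. Surviving activity therefore comes from leftover binders plus nonbinders, and a negative ELISA eliminates only the first term.

In plasma from an infected donor, the second term can include N332 antibodies that recognize the virus but miss recombinant monomer. This may affect up to about half of broad N332-dependent plasmas, which is why they need single and double glycan knockouts in several backgrounds. Reports vary, so anyone mapping donors should compare both assays in their own samples.

Here, however, the only N332 antibody was purified by binding the very gp120 on the beads. It belongs entirely among the binders, and the ELISA shows that those have been removed. No unknown N332 population exists to enter the second term.

The ordinary reading follows. For each virus, divide control ID50 by adsorbed ID50 and count values above two as depletion. Attribute the surviving neutralization to the gp41 monoclonal. Glycan knockouts are unnecessary for this question.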